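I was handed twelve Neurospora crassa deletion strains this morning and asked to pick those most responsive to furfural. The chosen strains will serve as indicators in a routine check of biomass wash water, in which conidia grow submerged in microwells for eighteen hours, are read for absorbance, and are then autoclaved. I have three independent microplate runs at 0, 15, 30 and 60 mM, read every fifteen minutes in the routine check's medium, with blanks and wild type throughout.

Is there any reason to hesitate over ranking these by absorbance? It can mislead when the question is furfural sensitivity in general, because a deletion may look normal in wells and still extend poorly over days on agar. But these indicators will spend their whole working life, eighteen hours, submerged in wells. A weakness that appeared only on agar would contribute nothing to the wash water reading. My runs already measure the behavior we need, in the right medium, so I will choose from them.

I will subtract matched blanks and starting absorbance, then calculate inhibition at eighteen hours as 1 − treated/untreated absorbance. I will also note lag delay, the treated minus untreated time to detectable growth, in its own column, since it can change independently. I will look at each dose, because a strain may stand out at only one.

The spread among wild-type replicates sets my cutoff. Strains that grow well untreated and reproducibly exceed that cutoff for inhibition go on the shortlist, and I can set the others aside.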